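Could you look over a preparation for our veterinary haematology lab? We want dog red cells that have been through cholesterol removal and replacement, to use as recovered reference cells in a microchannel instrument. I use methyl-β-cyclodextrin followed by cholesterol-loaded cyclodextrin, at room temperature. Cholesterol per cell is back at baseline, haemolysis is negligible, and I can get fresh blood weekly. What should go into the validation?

Add live imaging of cholesterol domain number and position to your acceptance test. Red cells can regain their full cholesterol content yet remain hard to filter and lack the domains normally found at the rim. Your present checks would miss that.

The evidence is slim and may not carry over to dogs or microchannels. First establish that fresh untreated dog cells show rim domains and that depletion removes them. If they do not, this test cannot validate your preparation.

Run untreated, depleted and replaced samples from each animal together. Stain in suspension with the cholesterol probe mCherry-D4 (0.55 µM) for 25 minutes at 20 °C. Rinse gently, settle on poly-L-lysine for four minutes, exchange the medium, and start confocal imaging four minutes later. Score edge and central domains on each face, confirming their locations in unspread cells.

Call the cells recovered only when content, domain counts and the rim's share of domains all fall within ranges chosen beforehand from untreated replicates. If the rim stays empty, describe them as restored in content and use untreated cells as your reference.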